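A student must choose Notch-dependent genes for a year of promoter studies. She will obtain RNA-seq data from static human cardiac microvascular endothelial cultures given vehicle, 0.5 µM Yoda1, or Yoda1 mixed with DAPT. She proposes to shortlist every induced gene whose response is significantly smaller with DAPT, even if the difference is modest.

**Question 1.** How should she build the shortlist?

She should add an arm with 5 µM GI254023X and measure Yoda1-evoked calcium under each inhibitor and vehicle before selecting genes. The recordings should match her sequencing doses and timing and include controls without Yoda1. This ADAM10 inhibitor suppresses Notch1 cleavage in these cells without measurably altering calcium, both of which she should confirm.

**Question 2.** Why might her original list misdirect the promoter work?

DAPT diminishes the calcium response under her conditions, by approximately 30% according to the limited evidence available. A gene that responds to calcium independently of Notch might therefore make the list. Whether the drop is enough to cause this is unknown. Discounting every gene's loss by 30% would not help, because transcription need not follow calcium proportionally.

**Question 3.** Which genes deserve the year's work?

If her recordings confirm the drop, genes reduced only by DAPT remain unresolved and should be set aside. She should advance those also reduced by the calcium-sparing blocker, trying NOTCH1 knockdown with another calcium check before calling them Notch1 targets.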